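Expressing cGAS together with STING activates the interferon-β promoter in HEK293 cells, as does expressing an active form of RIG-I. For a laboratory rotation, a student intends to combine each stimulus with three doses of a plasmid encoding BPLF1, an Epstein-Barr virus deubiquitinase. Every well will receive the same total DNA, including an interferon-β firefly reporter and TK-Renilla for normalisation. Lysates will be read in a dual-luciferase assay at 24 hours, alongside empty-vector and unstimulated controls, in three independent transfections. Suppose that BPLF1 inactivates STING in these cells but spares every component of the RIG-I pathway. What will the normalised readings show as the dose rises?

Let's start with what makes the light. Firefly reports the enzyme accumulated over 24 hours from the interferon-β promoter, which responds mainly to IRF3 and NF-κB. Renilla reports how much DNA got in and how well the cells express it. We can draw two routes to that promoter, cGAS through STING and RIG-I through MAVS, meeting at TBK1. Our supposed block sits on the STING branch, above the junction.

What else could dim the firefly? A heavily expressed deubiquitinase might sicken cells or depress expression generally. But both luciferases would then fall, and the ratio would largely cancel the loss. To imitate STING inhibition, the effect would have to hit firefly much harder than Renilla, and do so only in the cGAS–STING wells. The RIG-I wells contain the same reporters and BPLF1 doses, so such selectivity is unlikely. Holding total DNA constant also limits differences in transfection load.

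Could something hide the inhibition? Transfected DNA can be transcribed into RNA that stimulates RIG-I, giving a signal that bypasses STING. That would have to rival the cGAS–STING response to matter, whereas the background in these cells is normally small, and our unstimulated wells measure it.

Now imagine that BPLF1 did nothing to STING. We would see two flat curves or, if it disturbed the reporters unequally, two curves drifting together. Neither resembles a block confined to one branch.

So we expect the normalised cGAS–STING signal to fall as the BPLF1 dose rises, heading towards the unstimulated baseline, although three doses may not take it all the way. The RIG-I signal should stay roughly at its stimulated empty-vector level, because MAVS reaches TBK1 without needing STING. Plotting each as a percentage of its own stimulated control will give us one descending line and one approximately flat line.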